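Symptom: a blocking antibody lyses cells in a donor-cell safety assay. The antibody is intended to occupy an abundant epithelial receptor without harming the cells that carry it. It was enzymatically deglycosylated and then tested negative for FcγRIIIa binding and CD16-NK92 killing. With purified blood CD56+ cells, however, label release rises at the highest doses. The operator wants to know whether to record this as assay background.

**Likely cause.** The antibody may be weakened but still active. Primary effectors detect activity that binding assays and NK92 cells miss. As a guide, a deglycosylated antibody can lose about 200-fold in potency and still deliver around 40% of its parent's lysis at 1 µg/ml. That estimate rests on trastuzumab, so measure your own.

**Action.** Do not write the signal off as background.

1. Test the blocker beside its glycosylated parent in each donor, using tenfold steps across 0.0001–1,000 ng/ml and covering the intended working concentration.
2. Express lysis as 100 × (sample − spontaneous)/(maximum − spontaneous), and deduct the value for effectors and targets without antibody.
3. If there is no plateau, state the top-dose lysis and the dose shift at matched lysis.
4. Omit effectors to test for direct damage. Block CD16 or use F(ab')2 fragments to test Fc involvement.
5. Measure residual glycosylation, since about 0.5% intact parent could explain such a shift. Cooperation among weak Fc contacts is another, unproven, possibility.

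**Reporting.** Claim an absence of killing only at concentrations where primary-cell lysis equals the antibody-free value.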